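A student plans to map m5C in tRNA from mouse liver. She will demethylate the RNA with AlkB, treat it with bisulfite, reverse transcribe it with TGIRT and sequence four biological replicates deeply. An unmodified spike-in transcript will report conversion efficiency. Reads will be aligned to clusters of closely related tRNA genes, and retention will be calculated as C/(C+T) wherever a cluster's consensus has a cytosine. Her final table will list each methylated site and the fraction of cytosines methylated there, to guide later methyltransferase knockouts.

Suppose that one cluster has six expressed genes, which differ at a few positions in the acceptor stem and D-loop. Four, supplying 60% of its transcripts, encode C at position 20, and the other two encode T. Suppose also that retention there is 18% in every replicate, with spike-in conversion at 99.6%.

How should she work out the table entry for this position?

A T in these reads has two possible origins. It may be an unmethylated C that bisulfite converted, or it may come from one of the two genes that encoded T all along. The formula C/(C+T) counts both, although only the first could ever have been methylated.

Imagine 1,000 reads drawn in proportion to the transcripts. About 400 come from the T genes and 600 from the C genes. Which group supplies the 180 reads showing C? A uridine would ordinarily read as T, but position 20 in tRNA is often modified, sometimes to the bulky base acp3U, which AlkB does not remove. If TGIRT inserts G opposite it, the read will show C. An error in 180 of those 400 reads would explain everything without any methylation. It would recur in every replicate and leave the unmodified spike-in untouched. Since the D-loop is also an unusual place for m5C, this is a serious risk.

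She should leave the site uncalled and enter no methylated fraction yet. To resolve it, she should sort reads using differences at other positions that survive bisulfite, never position 20 itself, and calculate retention separately for each group. A library treated with AlkB but no bisulfite will show how often the T genes read as C anyway. The site belongs in her table only if retention persists in the C genes' own reads or clearly exceeds that measured uridine contribution.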